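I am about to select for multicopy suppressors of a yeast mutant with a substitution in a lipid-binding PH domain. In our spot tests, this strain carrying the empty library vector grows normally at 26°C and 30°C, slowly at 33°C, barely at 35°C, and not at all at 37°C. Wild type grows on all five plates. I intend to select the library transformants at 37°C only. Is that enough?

Yes, select at 37°C. A single hot plate can mislead when an allele has been tested only at the extremes, because some lipid-pocket mutants fail at 35°C and recover at 37°C, possibly through a rise in PI(4,5)P2. You have already measured the intermediate temperatures in this very strain, and its growth declines steadily, so a second selection temperature is unnecessary.

Plate the transformants at 37°C beside an empty-vector control, and grow a small aliquot at 26°C to count them. Then recover plasmids from the survivors and retransform the mutant to confirm suppression.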